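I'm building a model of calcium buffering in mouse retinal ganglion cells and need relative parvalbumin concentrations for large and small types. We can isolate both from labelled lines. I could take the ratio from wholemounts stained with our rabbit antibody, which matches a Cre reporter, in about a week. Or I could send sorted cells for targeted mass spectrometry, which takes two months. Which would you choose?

The quick route turns staining in different cell types into concentrations, so it assumes that a given amount of protein yields the same signal in each. Showing that an antibody marks the correct cells leaves that assumption untested. Wherever detection varies with cell type, the variation passes for abundance, and it returns in every animal.

Your cells are a known example. Rabbit and chicken parvalbumin antibodies can both match the reporter, although large ganglion cells stain weakly with the rabbit and strongly with the chicken. The cause is unknown, as is which one is right. Your model might give large cells too little buffer, and then predict exaggerated calcium transients from what is really a property of the reagent.

I would take the mass spectrometry, normalised to total protein so that larger cells don't score higher merely for their size. Brightness from a single antibody, however specific, can't establish even which type has more.

While you wait, you could co-stain several retinas with a second antibody from another host, ideally to a different epitope, and calculate the ratio of large to small cells with each. Agreement would support the order, though it wouldn't prove the linear scale that your model needs. If they disagree, don't average them or adopt the brighter one. Leave the parameter open until the sorted cells have been measured.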